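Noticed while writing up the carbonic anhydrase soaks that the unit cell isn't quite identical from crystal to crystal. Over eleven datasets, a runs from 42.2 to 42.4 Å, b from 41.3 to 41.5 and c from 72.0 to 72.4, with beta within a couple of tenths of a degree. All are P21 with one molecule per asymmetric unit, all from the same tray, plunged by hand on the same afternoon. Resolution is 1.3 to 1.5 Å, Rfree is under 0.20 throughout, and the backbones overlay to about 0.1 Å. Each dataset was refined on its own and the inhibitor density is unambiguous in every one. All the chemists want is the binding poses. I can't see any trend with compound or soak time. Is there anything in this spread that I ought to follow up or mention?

No, there is nothing here to follow up. Your axes vary by about half a percent, which is ordinary for crystals cooled by hand. Small differences in cooling rate, time in air and the liquid around the crystal change how much the lattice shrinks, and the measured cell carries a little uncertainty of its own.

A spread like this can matter when you merge crystals or subtract one dataset from another to find weak binders. You refined each on its own and have unambiguous density, so the poses are unaffected, and backbones agreeing to 0.1 Å confirm that the protein is essentially the same throughout.

Give each dataset its own cell in the crystallographic statistics table, as usual. If you want a line in the methods, you could write, "All crystals belonged to space group P21 with one molecule per asymmetric unit, and unit cell lengths agreed to within 0.6%."

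The chemists don't need to hear about the cell. Send them the eleven structures superposed on one reference, so that they can compare poses directly, with an omit map picture for each inhibitor.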